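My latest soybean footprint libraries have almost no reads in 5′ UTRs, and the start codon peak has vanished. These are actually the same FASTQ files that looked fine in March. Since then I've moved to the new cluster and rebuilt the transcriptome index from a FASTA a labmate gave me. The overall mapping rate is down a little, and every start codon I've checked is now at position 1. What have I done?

You've almost certainly indexed a CDS-only FASTA. With the UTRs missing, every start codon sits at position 1 and leader reads have nowhere to map. Footprints of initiating ribosomes begin about 12 nt upstream of the AUG, so they overhang the reference and get dropped or clipped. That explains both the lost peak and the lower mapping rate, and your libraries are fine.

To confirm, look at a few dozen records. Nearly all will begin with a start codon, end with a stop and have lengths divisible by three.

- Get the March FASTA if it survives. Otherwise, download the full transcript or cDNA file from the same soybean assembly and annotation release, or build it with gffread using -w (-x gives CDS only).
- Rebuild the index in a fresh directory, and regenerate the CDS coordinates and P-site offsets against it.
- Rerun one library and compare with March before redoing the rest. Replace any counts made with the bad index, including matched RNA-seq.

If the FASTA does contain UTRs, check that the job points to the right index and that your annotation includes UTRs, since a CDS-only annotation can also put starts at position 1. Save the reference checksums with your results so a swap is easy to spot next time.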